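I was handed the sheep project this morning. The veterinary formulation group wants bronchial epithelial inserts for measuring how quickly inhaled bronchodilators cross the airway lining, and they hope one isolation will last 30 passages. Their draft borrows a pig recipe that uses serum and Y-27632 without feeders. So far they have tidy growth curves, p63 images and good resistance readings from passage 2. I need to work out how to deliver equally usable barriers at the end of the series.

The draft says nothing about oxygen, and I have to settle that before isolating anything. Pig cells carried this long in room oxygen make confluent layers that nearly always come off within a couple of weeks of airlift. Raising them at 2% O₂ allows a durable barrier, whereas lowering oxygen only at airlift is too late. Growth and p63 don't reveal the difference, and it barely shows at passage 2 with inhibitor present. So nothing I have been given answers my question.

I can't assume sheep behave like pigs. Even the pig evidence is slim, with no known mechanism or optimum. I need my own comparison.

First, I'll split each fresh isolate between 2% and 21% O₂, both humidified at 37 °C with 5% CO₂, using nitrogen to bring the oxygen down. The 2% arm will be my provisional production stock.

Second, both arms will grow on collagen I in 3:1 DMEM:F12 plus 10% serum, cFAD supplements and 10 µM Y-27632. I'll freeze vials regularly, since I don't know when any decline might begin.

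Third, at passage 30 I'll put 200,000 cells/cm² on inserts, give them two to four days to close, and switch to differentiation medium in the lower chamber alone. Everything will differentiate in room oxygen, since hypoxia can hold back cilia. Y-27632 stays in by default, because old pig monolayers usually develop gaps without it, but I'll run companion inserts lacking it.

Fourth, I'll follow every donor for at least three weeks, converting readings as (sample ohms − blank ohms) × membrane area. Rounding cells and resistance sinking to baseline by day 14 are my failure signs. I'll stain cilia and mucins separately and expect less than at passage 2.

I'll release cells for drug transport only from a condition that passes, and I'll keep its oxygen history fixed across batches.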